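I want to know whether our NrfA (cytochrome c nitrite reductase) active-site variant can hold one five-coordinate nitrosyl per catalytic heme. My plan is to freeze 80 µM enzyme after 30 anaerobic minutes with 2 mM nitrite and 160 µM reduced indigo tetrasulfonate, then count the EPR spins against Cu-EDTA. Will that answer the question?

It could badly underestimate what the enzyme can hold. With so little reductant, one such variant is known to reach only half occupancy or less by that time. An NO donor followed by another hour lifts its signal two- to threefold, to roughly one spin per site. Your variant is similar enough to warrant the same approach. Keep your first 30 minutes, then add 30 equivalents of the donor DEANO, which is 2.4 mM for your sample. Freeze after 60 more anaerobic minutes, and count the spins in that tube.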